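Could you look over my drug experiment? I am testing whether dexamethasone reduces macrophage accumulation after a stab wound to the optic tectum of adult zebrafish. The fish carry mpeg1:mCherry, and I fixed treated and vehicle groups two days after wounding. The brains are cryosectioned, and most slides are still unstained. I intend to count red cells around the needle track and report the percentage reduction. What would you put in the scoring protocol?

I would define the cells by L-plastin staining. In acutely lesioned adult retina, mpeg1:mCherry misses many apparent macrophages despite labelling essentially all leukocytes in controls. That evidence is limited to one lesion model, so check whether your tectum behaves similarly. If it does, a drug that changed reporter expression could appear to change cell numbers.

1. Stain three or four non-adjacent sections per fish with anti-zebrafish L-plastin, a far-red secondary and DAPI. Include unwounded brains.
2. Within a consistently defined region around the track, count all intact nuclei enclosed by L-plastin, whatever their red signal. Leave out ingested pyknotic nuclei.
3. Score mCherry afterwards. For each group, calculate the missed fraction as 1 − (double-positive cells / L-plastin-positive cells).
4. Check adjacent sections from both groups with Mpx and H&E. Macrophages are irregular and contain vacuoles and debris, whereas neutrophils have banded or segmented nuclei. If neutrophils are common, subtract them or call the outcome total leukocytes.

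Calculate the drug effect from the L-plastin counts, using each fish as one replicate.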